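A row of empty blot lanes seems to rule out every histone as a nanobody's target. However, a nanobody can require two of these chromosomal proteins, H2A and H2B, together. The pair probably reassembles on blots of extract, while purified singles cannot.

Bcl-xL can mislead in a related way. Without its membrane anchor it remains folded but can cease to inhibit a calcium channel, possibly through lost positioning. In both cases, removing context makes a real interaction disappear.

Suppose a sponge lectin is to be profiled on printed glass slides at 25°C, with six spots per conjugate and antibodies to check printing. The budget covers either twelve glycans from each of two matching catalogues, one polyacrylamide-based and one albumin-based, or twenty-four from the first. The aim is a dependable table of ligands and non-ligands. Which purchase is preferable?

Each spot substitutes for a fuller structure, so it may omit something that recognition requires. The glycan resembles the solitary histone, and its carrier supplies the only positioning it gets. The table could therefore understate the lectin's range. Carrier dependence occurs on plates, and should be suspected on glass until checked.

Choose the twelve, since a glycan that is negative on one carrier may bind on the other. Print both forms alongside glycan-free carriers, and probe at 25°C and 4°C. Good printing does not guarantee access, so check natural material, such as cells transfected with the relevant glycosyltransferase, before entering any non-ligand.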